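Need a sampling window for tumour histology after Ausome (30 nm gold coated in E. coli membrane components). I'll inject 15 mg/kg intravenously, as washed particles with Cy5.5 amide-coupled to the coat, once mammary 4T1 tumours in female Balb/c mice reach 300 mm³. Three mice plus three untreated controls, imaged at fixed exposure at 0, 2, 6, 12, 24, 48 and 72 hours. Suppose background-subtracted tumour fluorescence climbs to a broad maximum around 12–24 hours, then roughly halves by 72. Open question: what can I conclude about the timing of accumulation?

Tumour accumulation builds over roughly the first 12 hours and is broadly maximal at 12–24 hours, so that is the histology window. Three mice at these intervals will not define a sharper peak.

Could detached dye be giving the wrong timing? It would have to supply much of the rising signal. The particles are washed, the amide linkage is stable, and small free dye largely leaves the circulation within hours, so it would tend to give an early, fading signal. A slow rise over half a day fits delivery of coated particles. Coat breakdown and dye loss become more relevant after cellular uptake, so the halving by 72 hours need not mean that half the gold has left, but that does not move the period of arrival.

Fixed exposure makes the time points comparable, and the baseline images and untreated mice account for autofluorescence. I'll collect tumours at 24 hours, when signal is still near its maximum and fewer particles should remain in the blood.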